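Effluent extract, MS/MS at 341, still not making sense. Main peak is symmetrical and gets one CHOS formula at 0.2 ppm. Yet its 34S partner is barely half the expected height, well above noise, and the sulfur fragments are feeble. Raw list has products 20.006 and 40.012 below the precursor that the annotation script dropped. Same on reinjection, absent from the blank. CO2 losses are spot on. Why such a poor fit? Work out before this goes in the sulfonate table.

You most likely have a fluorinated compound hiding under the CHOS peak. Losses of 20.006 and 40.012 match one and two HF, which the script probably dropped because it only accepts losses that fit the assigned formula. If a sulfur-free ion supplies about half the intensity, that explains both the halved 34S ratio and the feeble sulfur fragments. A close enough overlap can still look symmetrical and fit at 0.2 ppm, and CO2 losses are exact for any carboxylic acid. Keep it out of the sulfonate table for now.

I'd check in this order:

1. Match the raw mass differences against losses containing F, Cl and P before any filtering, since losses that contradict the formula are what expose a hidden ion. Start at ±0.2 mDa, with decoy losses to gauge chance matches. Then reassign the precursor and raw products allowing up to about 15 fluorines, plus Cl or P if their losses recur. Look for further HF losses, alone and combined with CO2. One candidate in effluent is 5:3 fluorotelomer carboxylic acid, at m/z 341.004 with products near 237 and 217, so see whether your exact mass matches.

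2. Inspect the whole isolation window. A separate fluorinated neighbor could supply the HF losses, although it wouldn't explain the low 34S. Adding 20.0062 to the first product's exact mass points to its likely parent, though a match alone isn't proof.

3. Compare 34S ratios for known sulfur compounds of similar intensity in that run. One sulfur should give about 4.5%. If they also read low, the instrument is underreporting small peaks and the case for a hidden overlap weakens. Also confirm that your partner sits 1.9958 above the precursor. If it doesn't, the main peak may contain no sulfur at all.

4. Run LC-MS/MS, which is the most decisive test. Two components should give separate retention times, with the HF losses following one and the sulfur fragments and full 34S ratio following the other. If everything tracks together on two different gradients, consider one compound containing both fluorine and sulfur.

Without LC, try narrow isolation, fewer ions and the longest usable transient to split the peak. If it stays unresolved, report it as a tentative CHOS formula with suspected fluorinated interference, and exclude its intensity from sulfonate totals.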